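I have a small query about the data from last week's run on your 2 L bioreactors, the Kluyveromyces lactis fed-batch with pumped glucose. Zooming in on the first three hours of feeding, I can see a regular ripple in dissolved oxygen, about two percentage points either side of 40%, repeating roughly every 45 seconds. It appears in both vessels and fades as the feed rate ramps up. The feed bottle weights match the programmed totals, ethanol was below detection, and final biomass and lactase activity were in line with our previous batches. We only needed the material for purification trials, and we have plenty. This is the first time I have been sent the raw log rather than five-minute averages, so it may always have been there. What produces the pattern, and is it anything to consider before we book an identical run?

The ripple is almost certainly your culture responding to glucose arriving in small doses. It is harmless, and I would book the identical run.

At the start of feeding, the required flow is so low that a pump typically runs in short bursts, or the feed falls from the inlet as separate drops. Because the cells are glucose limited, they consume each dose straight away, so oxygen uptake rises briefly and dissolved oxygen dips, then recovers once the sugar is gone. As the feed rate climbs, the doses come closer together and blur into a steady supply. That explains both the fading and why the two vessels behave alike. A five-minute average spans six or seven cycles, so it would have hidden the same pattern in earlier batches.

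The other plausible source is the oxygen controller slightly overcorrecting with the stirrer or gas flow while demand is low. If you are curious, overlay ten minutes of the raw oxygen trace with pump output and stirrer speed. A dip following each pump pulse points to the feed. Individual drops won't appear in the log, but pausing the feed for two or three minutes next time would settle it, since a feed ripple stops whereas controller cycling generally carries on.

Neither needs correcting here. A range of 38 to 42% is well clear of oxygen limitation, the bottle weights confirm delivery, and your ethanol, biomass and lactase results all indicate a healthy culture. I would only revisit it if the dips began reaching about 20% or ethanol appeared, in which case narrower pump tubing or a more dilute early feed would smooth the delivery.

When you book, keep the same settings and ask for the raw log again, with the pump and stirrer channels included. The ripple is useful to see, because a prompt response to each dose shows that glucose is not accumulating.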